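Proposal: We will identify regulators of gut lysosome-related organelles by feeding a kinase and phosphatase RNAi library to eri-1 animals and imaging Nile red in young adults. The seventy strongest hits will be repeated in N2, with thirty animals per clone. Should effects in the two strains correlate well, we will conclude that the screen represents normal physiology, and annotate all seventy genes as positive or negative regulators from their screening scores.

Review: The last sentence lets a highly responsive background stand in for an ordinary one, gene by gene, on a signal that can rise or fall. That works if heightened responsiveness only enlarges effects. But it may also carry silencing into tissues where a gene has an opposing role, or deplete a product far enough to change the outcome.

Here eri-1 both deepens knockdown and opens neurons to it. A well-behaved majority could deliver your correlation while several genes received labels contradicted by N2.

Please state that the enhanced strain is not a scaled-up wild type, and predict many weakened hits plus a separate group of reversals, some large. One in twenty is a rough guide, on thin evidence. Run the strains side by side at matched stages, and plot log2(knockdown/own empty vector) for N2 against eri-1, drawing the identity line and both zero axes. Classify hits as retained, weakened, unresolved or reversed, the last requiring confidence intervals on opposite sides of zero and independent confirmation. Since neither explanation is established, dilute reversed clones with empty-vector bacteria in eri-1, then compare gut and neuronal knockdown if dilution fails to reproduce the N2 direction. Annotate those genes only after checking a mutant allele or tissue-specific rescue.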